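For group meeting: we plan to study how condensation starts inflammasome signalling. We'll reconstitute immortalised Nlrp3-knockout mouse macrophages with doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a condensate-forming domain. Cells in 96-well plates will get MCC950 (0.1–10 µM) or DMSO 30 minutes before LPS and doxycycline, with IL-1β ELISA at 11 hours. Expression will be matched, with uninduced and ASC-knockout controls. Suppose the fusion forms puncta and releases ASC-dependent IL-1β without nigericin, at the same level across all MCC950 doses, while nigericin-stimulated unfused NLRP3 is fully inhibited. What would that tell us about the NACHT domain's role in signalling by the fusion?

We would be tempted to say that condensation replaces the NACHT domain's job, since that is where MCC950 binds. Could the fusion simply soak up the drug? A 100 µL well at 10 µM holds a nanomole, whereas a hundred thousand cells with a million copies each hold under a picomole of protein, so depletion is implausible. Late arrival is no better an explanation, because the inhibitor precedes induction, and the unfused control shows that it works in these cells.

An eleven-hour endpoint could conceal a delay if every responding cell eventually releases its IL-1β. Still, identical output over a hundredfold dose range, reaching hundreds of times the usual half-inhibitory concentration, suggests substantial resistance. Together with ASC dependence and the uninduced control, we can reasonably accept that the fusion drives inflammasome signalling despite the drug.

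The harder question is whether adding MCC950 amounts to switching NACHT off. It binds reversibly and stabilises the closed, inactive conformation, so its potency depends on how strongly the protein is pulled towards the open, assembled state. Condensation could raise local NLRP3 concentration a hundredfold or more, comparable to our excess of inhibitor, and assembly of roughly ten subunits can depend steeply on concentration. Matching expression per cell does nothing to match that. The fusion might also disturb the closed state directly and weaken binding. In either case, NACHT could still bind ATP, open and oligomerise, remaining essential while giving us a flat dose response. A condensate that bypassed NACHT by merely crowding pyrin domains together would give the same result.

We would therefore report MCC950-insensitive, ASC-dependent signalling, and we can be quite sure that this leaves the requirement for NACHT unresolved. Before claiming a bypass, we will test the same fusion with a Walker A mutation, at matched expression and with comparable puncta. Lost signalling would indicate that it still needs a nucleotide-binding NACHT domain, while retained signalling would support condensation substituting for that function.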